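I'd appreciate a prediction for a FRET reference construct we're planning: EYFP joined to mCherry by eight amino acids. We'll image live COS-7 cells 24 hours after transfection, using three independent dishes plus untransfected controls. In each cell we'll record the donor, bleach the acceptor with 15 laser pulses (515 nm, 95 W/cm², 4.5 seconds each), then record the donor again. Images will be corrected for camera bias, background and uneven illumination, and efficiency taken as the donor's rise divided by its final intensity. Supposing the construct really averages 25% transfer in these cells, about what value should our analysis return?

Expect a value near zero or, quite likely, a negative one, rather than 25%. Your 515 nm bleach line sits on EYFP's absorption peak, whereas mCherry peaks near 587 nm and absorbs several times less strongly than EYFP at 515 nm. Over about 68 seconds of illumination, you will bleach the rather photolabile donor while leaving much of the acceptor intact.

The calculation assumes the opposite. With 25% transfer, complete and selective acceptor bleaching would raise the donor from 75 units to 100. Losing just a quarter of the donor would erase that entire rise, and with only partial acceptor bleaching, a much smaller loss would do so. Any further loss makes the efficiency negative. The exact value depends on the two bleaching rates, and neither your image corrections nor untransfected cells can recover it.

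Bleach at 561 or 594 nm instead, and confirm in the red channel that mCherry has gone. Run EYFP-only cells through the same sequence to correct for donor loss, and you should then obtain close to 25%.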